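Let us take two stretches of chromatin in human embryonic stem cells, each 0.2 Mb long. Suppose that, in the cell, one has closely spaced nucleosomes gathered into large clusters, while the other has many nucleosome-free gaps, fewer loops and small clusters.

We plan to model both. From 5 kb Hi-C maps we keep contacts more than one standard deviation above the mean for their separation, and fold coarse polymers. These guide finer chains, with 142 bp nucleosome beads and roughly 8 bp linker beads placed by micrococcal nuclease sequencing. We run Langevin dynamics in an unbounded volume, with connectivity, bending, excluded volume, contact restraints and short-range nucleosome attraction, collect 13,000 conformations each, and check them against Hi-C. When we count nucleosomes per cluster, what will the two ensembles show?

Cluster size in these models depends on how many nucleosomes lie within reach of one another. Each stretch holds at most roughly a thousand. Short linkers let the attraction gather long runs of them, whereas a nucleosome-free gap of 150 bp inserts about 50 nm of fairly stiff DNA that tends to separate clusters. The nuclease map supplies this difference directly. Because it averages over cells, it could fill in gaps whose positions vary, but it would have to lose most of them to make the chains alike.

The contact threshold could also weaken the contrast. If the mean and standard deviation are calculated within each stretch, both may retain similar numbers of restraints despite different looping. However, a 5 kb bin spans about 25 nucleosomes, so these restraints mainly arrange larger segments, leaving the local effect of spacing intact.

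The unbounded volume removes nuclear crowding and may let both chains swell. It cannot disperse their nucleosomes, though, because connectivity and restraints maintain high local concentrations. It should affect absolute cluster sizes more than their order.

With the same cluster definition, the closely spaced stretch should therefore show more nucleosomes per cluster and a longer tail of large clusters. The gapped stretch should show more small clusters and isolated nucleosomes, although the distributions will overlap. The exact counts will depend on attraction strength and clustering cutoff, and agreement with 5 kb Hi-C will not validate them.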